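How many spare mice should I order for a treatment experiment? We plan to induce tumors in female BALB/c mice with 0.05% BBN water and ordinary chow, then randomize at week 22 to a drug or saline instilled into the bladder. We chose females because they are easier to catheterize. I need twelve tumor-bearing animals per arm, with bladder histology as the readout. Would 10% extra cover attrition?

**Best answer:** Change the model before you order. In BALB/c females on this regimen, cancer arises mainly in the renal pelvis or ureter. Expect it in roughly 85–90% of evaluable mice by weeks 17–20, with bladder cancer in under a fifth. Invasive upper tract carcinoma is also the likeliest reason they will lose weight and die, and you could lose around a third before randomization. Spares will not fix this, because you would mostly be treating bladders without cancer.

For a bladder drug, use C57BL/6 males and rethink delivery, since they are difficult to catheterize. If upper tract disease interests you, keep the BALB/c females, choose a route that reaches those tumors, and finish near week 17. Watch weight, posture, and urine for blood from the first month.

These estimates rest on small numbers from one institution, and the cause of early deaths is inferred. Base your order on a pilot using your own supplier and chow, since diet can alter tumor location. Section both renal pelves, both whole ureters, and the bladder, including from casualties. Bladder slides alone would make cancer deaths resemble toxicity.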